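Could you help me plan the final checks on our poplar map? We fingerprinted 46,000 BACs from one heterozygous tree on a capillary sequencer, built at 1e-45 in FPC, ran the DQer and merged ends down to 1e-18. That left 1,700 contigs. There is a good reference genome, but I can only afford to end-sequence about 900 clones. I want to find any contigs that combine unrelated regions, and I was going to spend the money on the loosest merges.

Spend most of it on contigs still rich in questionable (Q) clones. The DQer only retries assembly more stringently. Wrong joins that shared enough bands to enter your first build can withstand it, and sampling loose merges would overlook them.

Compute Q clones over total clones per contig and work downward, beginning with those above roughly 20% or double your average. Skip tiny contigs with one Q. Save some reads for marker conflicts, late merges and random low-Q contigs.

Sequence clones spread along each candidate, mask repeats, and accept uniquely placed, properly oriented end pairs within about twice your mean insert length. Two or more clones on each of two chromosomes establish a chimera. Watch also for widely separated clusters on one chromosome. A single stray clone just needs removing, and haplotypes sharing an interval are harmless here.

Try 1e-60 on confirmed cases, though most will need manual splitting until each piece anchors to one place.

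Labs have had mixed success with this ranking, so let anchors decide every split. If your random sample yields chimeras about as often, widen the search.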